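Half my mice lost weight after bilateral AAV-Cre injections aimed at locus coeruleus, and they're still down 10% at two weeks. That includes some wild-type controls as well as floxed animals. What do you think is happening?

My best bet is that the injections are injuring structures beside the LC that mice need for eating. Affected wild types mean your gene deletion isn't required, although Cre itself could still be responsible if they received the same virus.

- Local damage from the needle or volume is likeliest. The mesencephalic trigeminal nucleus, immediately lateral to LC, carries jaw sensory feedback, and the nearby parabrachial nucleus regulates appetite. Small targeting differences would explain why only half are affected. Try a fine glass pipette and 100 to 200 nL per side at 50 nL per minute.
- Cre or AAV toxicity comes next, especially near 10^13 vg/mL. Dilute to about 10^12 and confirm that recombination is still adequate.
- Ear bar injury to the jaw can also impair chewing for weeks. Use blunt bars with less pressure, and check for misaligned or overgrown incisors.

Your weight records are the quickest clue. An immediate drop without recovery suggests surgical injury, while a decline starting after a week or so suggests expression toxicity. Then offer wet mash alongside pellets. Mice that devour mash but struggle with pellets probably have a chewing problem, whereas ignoring both suggests poor appetite or illness. Head tilt or circling points to vestibular damage.

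Meanwhile, provide mash and gel on the cage floor, weigh daily and have your vet review them against your humane endpoints. Feel for a distended bladder too, because Barrington's nucleus is next door and urinary retention needs same-day attention.

When you collect the brains, compare affected and unaffected mice for Cre spread, TH, NeuN and Iba1. Include the whole parabrachial nucleus even if the injection looks contained, since it surrounds the superior cerebellar peduncle and virus may flow along that tract, though a few infected cells wouldn't explain the weight loss. If that doesn't settle it, run small wild-type groups with vehicle, titer-matched GFP virus, and original and diluted Cre virus.

Should smaller, weaker injections still cause trouble, a PRSx8-driven Cre will largely restrict expression to noradrenergic cells. Be cautious with behavioral data from this cohort, since the weight loss is itself a confound.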